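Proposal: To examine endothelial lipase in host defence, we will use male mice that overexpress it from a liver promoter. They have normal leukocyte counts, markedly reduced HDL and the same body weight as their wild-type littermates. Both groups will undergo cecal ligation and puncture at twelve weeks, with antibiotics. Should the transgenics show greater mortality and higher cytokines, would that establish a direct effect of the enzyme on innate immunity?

Review: Many readers will ask whether these animals simply start with too few immune cells, which the normal counts answer. I am more troubled that the manipulation shrinks a resource distributed to the whole body. Tissues that stockpile such a resource can be run down without any outward sign, and fail only in an emergency. Restricting a transgene to one organ does nothing to restrict that consequence.

Mouse adrenals stockpile cholesterol from HDL. If yours are depleted, inadequate corticosterone could raise both cytokines and mortality, exaggerating or wholly imitating the proposed immune effect.

Liver-directed SR-BI overexpression can cause such a hormone shortage: adrenals that scarcely express the transgene are almost empty at rest and respond weakly to sepsis, probably because the liver captures their cholesterol. Other routes to low HDL need not have that outcome, but your conclusion must wait until you have checked. Plasma HDL cannot settle it. Quantify cortical Oil Red O staining at baseline and 24 hours in about five mice per group, and compare septic corticosterone in about eight.

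Please also split both genotypes into steroid and vehicle arms. A reasonable starting point is the SR-BI regimen of 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, injected subcutaneously immediately after surgery, with half doses daily for four more days. Define rescue in advance as improvement over the same genotype on vehicle, since steroids may equalise survival by killing more controls.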